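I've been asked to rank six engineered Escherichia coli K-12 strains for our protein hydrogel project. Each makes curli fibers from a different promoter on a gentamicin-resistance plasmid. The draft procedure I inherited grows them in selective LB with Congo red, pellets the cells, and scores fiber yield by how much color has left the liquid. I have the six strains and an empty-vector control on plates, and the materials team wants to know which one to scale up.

First I need to take gentamicin out of every assay culture and control that gets dye. It can precipitate Congo red, and I would score that precipitate as curli. A matching antibiotic blank would not secure the ranking, since there would be less soluble dye to distinguish strains, and each culture might affect precipitation differently.

I'll select overnight, pellet, resuspend in plain LB, and start everything at OD600 0.05 with 40 µg/mL dye. Antibiotic-free controls will give me B, from cultures without dye, and C, from dye medium without cells. After static incubation, I'll disperse the films, centrifuge at 14,000 × g for five minutes, and read supernatants against LB at 490 nm. For sample reading S, percent bound is 100 × [1 − (S − B)/C], normalized to biomass if growth differs.

The evidence for precipitation is only qualitative, so I'll separately incubate and spin sterile dye medium with and without gentamicin. I'll also compare final counts on selective and nonselective plates, because a strong producer that sheds its plasmid could rank too low.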